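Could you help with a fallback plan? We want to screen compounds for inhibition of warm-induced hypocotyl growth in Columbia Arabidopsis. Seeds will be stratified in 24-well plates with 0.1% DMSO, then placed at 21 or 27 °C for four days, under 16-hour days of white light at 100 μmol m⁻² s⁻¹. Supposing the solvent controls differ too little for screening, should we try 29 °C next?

Before increasing the stimulus, consider what else governs your readout. When a second input restrains the same process, a small response may reflect that restraint, even though the stimulus is perfectly adequate.

Your second input is light. In long days at that brightness, seedlings warmed from germination barely respond, so a real inhibitor would have almost nothing to inhibit. You would miss useful compounds, and might wrongly decide that 27 °C is too mild.

Keep the temperatures, and treat intensity, timing and day length as one choice. The simplest change is to dim to about 10, where warmth should roughly double hypocotyl length or better. If you need 100, grow everything at 21 °C for four days, then move half to 27 °C for four more, which gives a very strong response and lets you add compounds at transfer. Seven days from germination in 8-hour days can also work, even at 150, though you should confirm that in your cabinets.

Pilot wild type and the photoreceptor mutant cry1 at several intensities. A weak wild type beside a strongly responding cry1 tells you to dim or pre-grow. After either change, don't be alarmed if cry1's percent response falls below wild type's. That reversal is expected, though unexplained and based on limited evidence. Choose your screening conditions by the wild-type response, using at least 30 seedlings per group and three biological replicates.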